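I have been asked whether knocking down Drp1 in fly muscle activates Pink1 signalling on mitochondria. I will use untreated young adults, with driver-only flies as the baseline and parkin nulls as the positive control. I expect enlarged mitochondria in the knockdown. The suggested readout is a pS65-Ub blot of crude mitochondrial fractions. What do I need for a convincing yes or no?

My positive control would look negative. Untreated parkin nulls show abundant pS65-Ub in whole lysate but little excess in crude fractions; I suspect their damaged mitochondria get discarded. The knockdown needs checking too.

I'll halve each genotype's batch, fractionating one half and bead-beating the other, 5–20 flies in 180 µL of cold RIPA with protease and phosphatase inhibitors. After clearing the lysates at 21,000 × g for 5 and then 10 minutes, I'll compare 30 µg of everything on one membrane at one exposure, beside Pink1 nulls. I'll judge Drp1 from lysate unless fractions preserve any excess it shows.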